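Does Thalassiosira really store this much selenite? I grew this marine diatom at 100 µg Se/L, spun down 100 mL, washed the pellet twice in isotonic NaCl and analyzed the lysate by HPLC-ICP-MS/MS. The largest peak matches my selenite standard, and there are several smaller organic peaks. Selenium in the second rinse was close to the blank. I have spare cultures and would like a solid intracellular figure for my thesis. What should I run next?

Harvest again, and this time put 25 mM phosphate into each of three centrifugal washes. Some of that peak may come from the outside of your diatoms. NaCl dilutes leftover medium, but adsorbed selenite can stay put until you lyse the cells. Your rinse could look blank either way. Phosphate takes more off, probably through competition for the same sites, and generally leaves the organic pool about where it was.

For the wash, use 0.6 M NaCl plus 2.4 mM NaHCO₃ plus 25 mM sodium phosphate, at pH 7.5 and ice-cold. Don't add calcium or magnesium, or you may get a precipitate.

Keep the centrifuge at 4 °C and bring the culture down at 5,700 × g for 20 minutes. Take the pellet up in wash in a 5 mL tube, give it 10 minutes at 3,800 × g, and pipette off the liquid. Do that twice more, then snap-freeze in liquid nitrogen straight away. Don't switch to glass-fiber filters to save time, as you can end up with severalfold more selenite.

There isn't much evidence behind these exact settings, and I wouldn't assume they transfer to diatoms. Pool your spare cultures and set up six treatments: one, two and three washes, each with and without phosphate. Work out selenite and organic selenium per cell **in the lysates**, and use standard addition to check the selenite peak.

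If phosphate lowers selenite while the organic peaks hold, your original figure probably included external selenium. You want to see selenite flatten out, so try a fourth round if it hasn't. If everything falls together, you are probably losing cells or making them leak, and should revisit the salt concentration or spin force.

In your thesis, call the leftover peak "putative, wash-resistant selenite." Matching a standard's retention time doesn't prove what it is, and surviving washes doesn't prove it was inside.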